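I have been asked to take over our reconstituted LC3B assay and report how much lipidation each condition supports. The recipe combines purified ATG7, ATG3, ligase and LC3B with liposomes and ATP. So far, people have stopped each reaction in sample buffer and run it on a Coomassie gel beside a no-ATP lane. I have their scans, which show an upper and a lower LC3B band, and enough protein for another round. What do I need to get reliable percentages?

My first thought is to divide the lower band by the total, but that assumes everything in it carries lipid. ATG7 first AMPylates LC3B, and this soluble intermediate can run with LC3B-II. I could end up crediting a dead reaction with activity. The no-ATP lane would never warn me, since neither species forms there.

So I need fresh reactions, separated before any detergent goes in. I will preclear the proteins and add no-ATG3 and no-liposome controls. After spinning at about 180,000 × g for 30 minutes, I will promptly remove all the supernatant, bring both fractions to the same volume in sample buffer and load equal amounts.

My percentage will be 100 × fast pellet band / all LC3B bands in both fractions, measured within the stain's linear range. The control pellets will show nonspecific sticking, and a fluorescent lipid will tell me whether the liposomes came down.

Could I just subtract an unspun no-ATG3 lane? That is unsafe, because working reactions may use up the intermediate. There is no established size for this error, so I will estimate ours from the fast supernatant band's share of total LC3B.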